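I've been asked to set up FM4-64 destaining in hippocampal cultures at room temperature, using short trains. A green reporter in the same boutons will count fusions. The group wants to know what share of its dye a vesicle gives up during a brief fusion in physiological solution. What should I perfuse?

A marker can persist where its presence is misread, as when natural killer cells pick up CD3 from T cells and get excluded as T cells. Likewise, FM4-64 can stay through fusion and retrieval, making exocytosis look slow. Laboratories differ on this, so anyone after rates should keep a cyclodextrin scavenger flowing and check that the quicker dye FM2-10 destains no faster.

But that error requires using dye loss to count fusions, and my count comes from elsewhere. Whatever dye stays behind is the very thing I am measuring, and a scavenger could mask it. I'll perfuse ordinary dye-free saline with our usual receptor blockers, and divide the fraction of dye lost by the fraction of vesicles that fused.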